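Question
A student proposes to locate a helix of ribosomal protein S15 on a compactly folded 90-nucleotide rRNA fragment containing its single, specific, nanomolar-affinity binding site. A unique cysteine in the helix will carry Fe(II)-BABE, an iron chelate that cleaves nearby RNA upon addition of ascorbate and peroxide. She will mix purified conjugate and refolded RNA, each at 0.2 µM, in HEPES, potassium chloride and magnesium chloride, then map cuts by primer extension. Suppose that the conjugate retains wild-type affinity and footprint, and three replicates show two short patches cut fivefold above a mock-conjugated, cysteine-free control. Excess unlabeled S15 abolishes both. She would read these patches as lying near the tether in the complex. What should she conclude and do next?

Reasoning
Tethered iron probing reports proximity when the modified protein binds normally, occupies one site, and generates short-lived radicals that cut close to their source. It is well established for ribosomal proteins on folded rRNA, so the question is whether anything in this smaller complex breaks those conditions.

The chelate could displace the helix or disturb binding, but wild-type affinity and footprint argue against a meaningful change. They also make a badly misfolded RNA unlikely. Unbound conjugate could cut from solution, yet with both partners at 0.2 µM and a dissociation constant of a few nanomolar, most protein is bound. The remaining tens of nanomolar should give weak, diffuse damage at most, rather than two sharp patches.

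Stray iron might bind pockets in the folded RNA and produce local cuts. However, the mock-conjugated control accounts for reagent carried through the preparation, and loss of both patches with excess S15 is what cleavage from the specific site predicts. Together, those results make stray iron an unconvincing explanation. Natural reverse transcriptase stops and pre-existing nicks would appear in the control too, so they cannot explain a reproducible fivefold increase.

Might two patches imply two binding positions, or cutting of a neighbouring complex? There is only one specific site, and separate complexes at this concentration are typically about 200 nanometres apart, far beyond the probe's reach of roughly one to two nanometres. A compact fold readily brings separate stretches of sequence beside one tether. Nor is the fragment so small that everything is within reach, as the restricted cutting shows.

She can conclude with good confidence that both patches lie near the tethered iron in the specific S15 complex. This locates the labelled part of the helix to the resolution of the linker and radical diffusion, without implying direct contact. She should go ahead as proposed, map the patches onto the RNA fold, and use them as proximity restraints to place the helix.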